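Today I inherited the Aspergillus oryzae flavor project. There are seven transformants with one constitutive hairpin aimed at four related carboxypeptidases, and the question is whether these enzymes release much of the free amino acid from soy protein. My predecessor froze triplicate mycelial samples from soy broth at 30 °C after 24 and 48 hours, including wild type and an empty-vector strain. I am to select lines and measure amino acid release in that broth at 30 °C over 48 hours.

Most people would thaw the samples, run qPCR and keep the best-silenced lines. Is there any reason not to? I would hesitate if the lines were headed for a living host or a different substrate, because knockdown of a gene family can change with growth conditions. But my amino acid readings will come from the broth, temperature and time span that produced these samples. The ordinary screen measures what I need, and I will use it.

I will start with wild type to see when each of the four genes is expressed. Then I will run separate assays for every target and for the related carboxypeptidases that the hairpin leaves out. The primers have to sit outside the inserted fragments, or I could end up measuring the hairpin itself.

Once dilution curves show efficiencies near 100% and the references prove stable, the arithmetic is simple. I take target Cq minus mean reference Cq, then subtract the corresponding wild-type difference at that hour. That is ΔΔCq, and the fraction remaining is 2^(−ΔΔCq). The empty-vector strain should come out near one.

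I want a table with a column for each gene, so that a stubborn member cannot disappear into a mean. I will pay particular attention to the abundant transcripts and keep three independent lines that grow normally and have all four targets down. Should one target resist in all seven, I can either make a new hairpin or write about the other three genes only.

For the main experiment I will grow those lines with both controls in at least three flasks each, and measure free amino acids, biomass, transcripts and total carboxypeptidase activity. I will believe an effect if the independent lines share it. RNA extractions can start tomorrow.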